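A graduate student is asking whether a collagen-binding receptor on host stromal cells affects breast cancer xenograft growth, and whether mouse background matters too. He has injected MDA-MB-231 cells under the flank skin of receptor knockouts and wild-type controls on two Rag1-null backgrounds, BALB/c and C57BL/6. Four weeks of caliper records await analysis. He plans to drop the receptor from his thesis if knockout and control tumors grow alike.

Question 1. Compare the hosts in both the mammary fat pad and the flank before dropping anything. Why does this come first?

Answer. Either site can conceal a host effect. With this line, losing host integrin α11 can slow fat pad growth without a detectable flank effect, whereas strain differences can appear only in the flank. The evidence is narrow, so he must check his own receptor directly.

Question 2. How should he run the comparison?

Answer. He should randomize females of each genotype and background between sites, matching age, cell preparation and dose. He then calculates volume as length × width²/2 and models its logarithm against genotype, background, site, time and their interactions, with mouse as a random effect. Around day 21, he tests the genotype-by-site and background-by-site interactions and reports host ratios with confidence intervals per site.

Question 3. What would precisely equal flank growth establish?

Answer. It would show that those hosts are interchangeable for flank tumor size at that dose and time. The receptor could still matter in the gland.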